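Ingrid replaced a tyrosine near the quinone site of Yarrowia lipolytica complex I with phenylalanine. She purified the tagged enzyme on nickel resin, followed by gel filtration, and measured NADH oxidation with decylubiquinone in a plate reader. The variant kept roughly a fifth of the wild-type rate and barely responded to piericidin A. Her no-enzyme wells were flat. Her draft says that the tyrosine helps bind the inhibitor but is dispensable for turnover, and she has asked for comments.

Neither conclusion follows yet, because a completely inactive variant could give the same traces. The alternative NADH dehydrogenase NDH2 can accompany complex I through both purification steps, and it reduces decylubiquinone whether or not piericidin is present. Her blanks cannot reveal something that arrives with the protein. Nor can wild type supply a correction, since carryover differs between preparations.

Ingrid should repeat the assay with 200 µM deamino-NADH, which complex I accepts and NDH2 scarcely uses. She needs wild type and variant at 0.5 µg/mL with 200 µM decylubiquinone, each with and without 1 µM piericidin, and NADH wells alongside.

If the insensitive activity appears only with NADH, NDH2 is the likely source, and she should look for its band near 60 kDa by SDS-PAGE. If the deamino-NADH rate matches inhibited wild type and piericidin does not lower it, she should report no detectable activity, without scaling that rate to complex I content. Only an inhibited deamino-NADH rate clearly above this baseline would justify a titration to confirm resistance.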